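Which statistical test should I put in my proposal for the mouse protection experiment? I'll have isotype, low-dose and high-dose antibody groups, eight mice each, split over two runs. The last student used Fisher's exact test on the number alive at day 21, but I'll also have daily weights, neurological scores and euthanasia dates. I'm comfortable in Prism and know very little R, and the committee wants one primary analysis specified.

Specify a log-rank test on time to humane endpoint, with survivors censored at a prespecified final day and Kaplan-Meier curves. Unlike Fisher's test, it gives credit for delaying disease, so also report final survival proportions.

If this is a single dose against a neurotropic virus, day 21 can overstate protection, because treated mice may relapse weeks after controls die. This varies between models, so check yours by following survivors to about day 90.

Ideally, stratify by run. You could write: "The primary outcome is time to death or predefined humane endpoint through day [final day]. High dose will be compared with isotype by a two-sided log-rank test stratified by run, at alpha 0.05. Low dose will be tested against isotype only if that comparison is significant." The fixed order avoids a multiplicity correction.

Prism's standard log-rank test doesn't stratify, but with R's survival package it is just survdiff(Surv(day, event) ~ group + strata(run), data = d), using the two groups being compared. To stay in Prism, specify the ordinary log-rank test, which is defensible if you randomise four mice per group within each run. Either way, code humane euthanasia as an event.

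Keep weights and neurological scores secondary, comparing each mouse's maximum percentage weight loss and worst score by Kruskal-Wallis with Dunn's test. Daily averages mislead once the sickest mice drop out.

Expect the committee to ask about power. Eight per group reliably detects only large effects, roughly 10% versus 80% survival, so increase numbers if partial protection matters.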